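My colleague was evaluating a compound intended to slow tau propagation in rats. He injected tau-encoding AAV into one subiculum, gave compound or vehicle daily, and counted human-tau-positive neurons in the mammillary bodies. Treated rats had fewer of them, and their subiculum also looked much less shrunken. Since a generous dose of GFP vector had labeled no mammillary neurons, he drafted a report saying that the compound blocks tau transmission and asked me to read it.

My review was that the healthier subiculum could explain his whole result. When a vector-expressed protein destroys a projection, a leading explanation for downstream labeling is that dying terminals release vector into the target. A compound that merely keeps those terminals alive would then reduce the count without touching tau transmission.

His GFP rats cannot decide the matter. They lacked the degeneration that can bring a reporter into target cells, and extra GFP vector is no substitute for it.

I asked him to report survival beside each count, calculated as 100 times injected-side subicular neurons divided by opposite-side neurons, and to check that treatment left transgene expression unchanged. Above all, he should co-inject GFP and tau vectors, with and without compound, alongside a particle-matched GFP-only group. If mammillary GFP emerges with damage and recedes with treatment, the compound is probably limiting nonspecific leakage.

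Direct proof of vector release is lacking, so he should also probe mammillary neurons for transgene RNA. His present data show fewer tau-positive cells, with the mechanism unresolved.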